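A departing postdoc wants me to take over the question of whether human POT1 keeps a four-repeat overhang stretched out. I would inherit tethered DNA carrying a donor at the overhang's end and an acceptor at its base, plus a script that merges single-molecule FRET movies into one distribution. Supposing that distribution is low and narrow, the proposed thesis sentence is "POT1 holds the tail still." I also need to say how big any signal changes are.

Read the molecules one by one, and move the acceptor 4.5 base pairs into the duplex. With POT1 on four repeats, merged data look still although over half the molecules fluctuate, and the inner label gives about twice the junction's largest upward swings. I'll start with the inherited DNA, seeking brief, opposite changes in the two dyes. Bare DNA, a protein titration and a competitor challenge will tell me whether POT1 stays on throughout. Then I'll measure swings on the inner construct from its own bound baseline, and write the sentence from those traces.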